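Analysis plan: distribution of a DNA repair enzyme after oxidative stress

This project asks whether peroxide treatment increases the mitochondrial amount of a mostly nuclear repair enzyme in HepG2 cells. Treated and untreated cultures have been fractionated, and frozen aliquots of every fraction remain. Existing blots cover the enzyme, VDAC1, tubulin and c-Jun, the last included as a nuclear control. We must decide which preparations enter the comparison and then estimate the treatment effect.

Reprobe every preparation for histone H3, and base exclusions for nuclear carryover on that result. Even slight carryover could mimic recruitment of a mostly nuclear enzyme, and c-Jun cannot identify it because, like Jun-D, it is also a mitochondrial resident in HepG2. Excluding samples by c-Jun would discard sound preparations and could bias the comparison if treatment changes c-Jun abundance.

1. Run matched amounts, 15–20 µg, of all three fractions. Retain the dye front and use a 0.2 µm membrane to capture H3 near 17 kDa.
2. Require a strong nuclear H3 band on each blot. Otherwise, repeat the blot before classifying its samples.
3. Include mitochondrial fractions showing VDAC1 enrichment, little tubulin and no more than barely visible H3 after extended exposure. Apply this rule identically to both groups, whatever their c-Jun signal.
4. Replace preparations with clear H3. Homogenize more gently, clear nuclei at about 720 × g for 7 minutes, and centrifuge only the upper 70% of the supernatant at 10,000 × g for 12 minutes. Screen replacements in the same way.
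5. Make no correction based on c-Jun. The proportion that belongs in mitochondria is unknown, so neither subtraction nor a percentage threshold is justified.
6. For included samples, divide the enzyme signal by VDAC1 using unsaturated exposures, after checking that treatment leaves VDAC1 per unit protein stable. Calculate the treated-to-untreated ratio for each independent experiment, and report the geometric mean with its confidence interval and all exclusions.

Describe any increase as a change in the mitochondrial fraction, since these markers do not exclude endoplasmic reticulum or other co-sedimenting structures. A claim that the enzyme enters mitochondria will require separate evidence, such as immunogold particle counts compared with a secondary-only control.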